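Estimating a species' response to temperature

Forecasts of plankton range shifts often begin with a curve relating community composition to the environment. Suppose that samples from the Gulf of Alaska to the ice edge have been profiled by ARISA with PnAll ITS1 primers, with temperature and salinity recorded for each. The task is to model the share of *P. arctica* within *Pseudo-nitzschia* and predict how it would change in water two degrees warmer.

The forecast depends on what enters the denominator. PnAll also amplifies *Fragilariopsis oceanica*, producing an in-range peak at 190 bp. If that peak carries a fraction f of the signal, dividing by all peaks scales the response by 1 − f. Because f tends to rise in cold, salty water, the fitted curve can place a species' optimum too warm or even slope the wrong way. More samples will not remove this bias.

Build the response from identified peaks. Calibrate lengths with sequenced products to 1 bp, then divide the *P. arctica* signal at 178 bp by the combined signal at the confirmed *Pseudo-nitzschia* sizes of 142, 147, 150, 151, 168, 178 and 180 bp. Omit samples with none of these, since their proportion is undefined. Tabulate *F. oceanica* and unidentified peaks separately against total signal, remembering that the latter may come from other polar genera.

Fit the model, then refit it with unidentified peaks added to the denominator. Sequence those that alter the forecast, and verify the common peaks too. The prediction concerns amplified ITS1 copies, and extending it to cells requires checking against cell counts.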